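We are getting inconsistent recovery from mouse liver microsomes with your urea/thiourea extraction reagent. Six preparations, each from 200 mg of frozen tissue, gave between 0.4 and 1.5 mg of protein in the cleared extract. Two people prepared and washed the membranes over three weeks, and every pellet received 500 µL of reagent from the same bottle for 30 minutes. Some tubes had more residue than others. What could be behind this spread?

The likeliest cause is variation in the membrane pellets before extraction, followed by incomplete solubilisation. First sort the six yields by operator and date.

1. Membrane recovery may differ with homogenisation and losses during washing, especially if yields split by operator. Standardise buffer volume, strokes and spins, for example 10,000 g for 20 minutes and then 100,000 g for an hour. Remove supernatants by pipette.
2. Compact pellets may not be dispersing, which fits if the tubes with most residue gave least protein. Drain well, break up with a micropestle, sonicate briefly without warming, and mix for an hour at 20 to 25°C. Clear at about 20°C, since cold urea can crystallise.
3. The assay may be adding scatter. Thiourea and reducing agents interfere with BCA, so reassay all six together by a compatible Bradford or precipitation-based method, with matched standards.

To separate the first two, re-extract any saved residues in 200 µL of reagent. If the combined yields converge, extraction was the problem. If the poor preparations release little more, check their residues in SDS on a gel, where little protein points to upstream loss.

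Next time, have both people process halves of one homogenate and assay the washed membranes before extraction. Then add reagent at a fixed ratio, starting around 500 µL per 2 mg of protein.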